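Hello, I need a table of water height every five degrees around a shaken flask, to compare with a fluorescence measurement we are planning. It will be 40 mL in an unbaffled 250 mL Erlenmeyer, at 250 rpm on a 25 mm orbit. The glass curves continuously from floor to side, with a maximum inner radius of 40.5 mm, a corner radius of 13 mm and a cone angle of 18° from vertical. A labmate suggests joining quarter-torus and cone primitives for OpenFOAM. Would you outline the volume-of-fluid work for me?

The most valuable change is to replace those primitives with one smooth profile. They meet at a kink, and in OpenFOAM under your conditions it adds a false shoulder and lowers the crest and tail, with the worst point about 15 mm too low. The angular position still looks convincing, but your table needs heights.

1. **Draw a tangent wall.** With maximum radius R, corner radius r and cone angle α, extend the base arc through 90° + α, which is 108° for you. The cone begins at height r(1 + sin α) = 17.0 mm and radius R − r(1 − cos α) = 39.9 mm. Although the wall moves less than a millimetre, this eliminates the shoulder and most of the height error.

2. **Mesh it.** A first wall layer of 140 µm will serve. Expect water's thin wall film to be mostly absent.

3. **Apply the shaking.** Use a rotating horizontal acceleration of (2πn)²d₀/2. With n = 250/60 revolutions per second and orbit diameter d₀ = 0.025 m, this is 8.57 m/s².

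4. **Select k-ω SST turbulence.** It matches measured power input, while a laminar model can fall short by half.

5. **Extract the outline.** At each angle, find the height where liquid fraction crosses 0.5. Do this from 50 to 1050 µm off the wall, in 200 µm steps. If the height barely changes around the flask, you are reading film and should go further in.

6. **Compare with your measurement.** A slight tail mismatch will remain, and the crest can be a few millimetres out. For a bigger gap, examine the sampling distance, the wall mesh and the actual flask dimensions.

If you want to see the junction's contribution, run the sharp version with the same mesh settings and overlay the outlines at several wall distances. A shoulder or low outline confined to that version identifies the kink. Build your table from the tangent run.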